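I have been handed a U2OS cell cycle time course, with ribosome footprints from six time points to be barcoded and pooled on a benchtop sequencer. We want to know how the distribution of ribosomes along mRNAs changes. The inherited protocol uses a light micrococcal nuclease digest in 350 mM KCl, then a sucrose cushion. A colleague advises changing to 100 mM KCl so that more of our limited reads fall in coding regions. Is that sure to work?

If I leave the protocol alone, as much as a fifth to a quarter of my mRNA reads could land in 3′UTRs. High salt sounds like a cleanup, but under mild digestion it raises that share.

So yes, lowering salt is an established way to reduce it in U2OS cells with cushion isolation, and so is digesting harder. Barcoding and sequencing come after the fragments are made, so they do not alter the reasoning. Results do vary from lab to lab, which is why I will confirm the benefit here before using the time course samples.

First, I will divide one batch of cells three ways before lysis. Two portions get 350 mM KCl, 5 mM MgCl2, 5 mM CaCl2, 1% NP-40 and 1% deoxycholate. The third gets the same buffer with 100 mM KCl. Each sample stays under 1 ml.

Second, I will digest the low-salt portion and one high-salt portion with 100 U of nuclease for 40 minutes at room temperature. The remaining portion gets 600 U for 2.5 hours.

Third, I will isolate ribosomes identically, sequence duplicates and divide 3′UTR reads by all mRNA reads for each library.

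Fourth, I will compare the drop with the difference between duplicates. A larger drop shows that the change works in my hands, though it says nothing about why. Similar shares could mean that everything was overdigested or underdigested, so I would repeat with another dose range. If they still matched, I would keep the inherited protocol.

The most important step is to freeze the recipe afterward, because a buffer change halfway through could pass for a cell cycle effect. If the pilot supports my colleague, all six time points get 100 mM KCl, the same detergents and the same digest.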